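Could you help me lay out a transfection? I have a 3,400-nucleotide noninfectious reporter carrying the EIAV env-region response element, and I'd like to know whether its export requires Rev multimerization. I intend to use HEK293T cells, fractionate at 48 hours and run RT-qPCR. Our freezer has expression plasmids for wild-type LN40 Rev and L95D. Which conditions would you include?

Most people would simply compare those two plasmids. In human cells, though, L95D loses nuclear localization along with self-association. It fails even on the short mat transcript, which tolerates poor multimerization, so failure on your reporter wouldn't answer the question.

Fuse an SV40 nuclear localization signal (NLS) to the C-terminus of both proteins. This partly restores L95D's localization and recovers Mat expression while leaving self-association defective.

Set up six conditions: your reporter and a mat control, each with L95D-NLS, wild-type Rev-NLS or no Rev. Use the full 3,400-nucleotide construct, because the tagged mutant falls further behind on longer RNAs and there is no general length cutoff to predict from. Measure cytoplasmic, nuclear and total RNA, since normal reporter protein can conceal reduced export.

For each transcript, express mutant export relative to tagged wild type, using the no-Rev wells as background. Expect some shortfall even on mat. Call your reporter multimerization-dependent if it falls below wild type by clearly more than mat does.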